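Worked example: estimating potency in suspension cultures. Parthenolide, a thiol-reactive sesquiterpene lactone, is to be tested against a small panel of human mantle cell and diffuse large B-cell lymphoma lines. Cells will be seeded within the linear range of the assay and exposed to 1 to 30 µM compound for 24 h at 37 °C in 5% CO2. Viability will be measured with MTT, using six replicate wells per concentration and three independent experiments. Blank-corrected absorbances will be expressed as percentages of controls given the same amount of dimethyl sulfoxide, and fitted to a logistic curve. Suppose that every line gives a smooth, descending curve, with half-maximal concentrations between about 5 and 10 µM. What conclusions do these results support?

MTT reports the reduction of a tetrazolium salt to coloured formazan, so one question is whether parthenolide alters that chemistry directly. Compounds that do so are typically reductants, such as thiols, ascorbate and polyphenols, and they inflate the signal. Parthenolide is an electrophile with no comparable reducing group and no absorbance near 570 nm. Nor could it plausibly consume the dye: at a usual MTT concentration of roughly 1 mM, the dye is in about a hundredfold excess over the half-maximal dose. Direct interference is therefore very unlikely to account for a halving of absorbance.

A second question is whether thiol modification lowers the reducing activity of cells that remain alive. It may contribute, but after 24 h, a loss of metabolic capacity this large most likely accompanies real injury, death or arrested growth. It could shift the midpoint somewhat relative to a cell count without overturning the finding. Seeding within the linear range and matching the solvent support the comparison with controls.

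The results support the conclusion that parthenolide reduces viability, as measured by MTT, in a concentration-dependent manner in every line tested, with 24 h half-maximal concentrations of about 5 to 10 µM. Sensitivity is broadly similar across the panel, and a twofold spread gives little basis for ranking the lymphoma subtypes. These potencies apply to the medium and cell density used. Distinguishing death from arrest would need counts or annexin V staining, while mechanism and selectivity over normal B cells remain separate questions.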